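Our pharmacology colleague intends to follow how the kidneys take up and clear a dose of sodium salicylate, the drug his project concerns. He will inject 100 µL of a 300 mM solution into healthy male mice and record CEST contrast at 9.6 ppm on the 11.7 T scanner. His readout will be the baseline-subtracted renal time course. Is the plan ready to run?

Injecting sodium salicylate is the usual approach, and its drawback is weaker contrast, about a third of what equimolar aspirin DL-lysine gives in such kidneys. That matters when the aim is strong enhancement and the agent can be chosen freely. Here, sodium salicylate is itself the drug under investigation. A curve obtained with aspirin DL-lysine would reflect the delivery and conversion of another drug, and so answer a different question. He should proceed with sodium salicylate, monitoring the mice as this high dose warrants.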